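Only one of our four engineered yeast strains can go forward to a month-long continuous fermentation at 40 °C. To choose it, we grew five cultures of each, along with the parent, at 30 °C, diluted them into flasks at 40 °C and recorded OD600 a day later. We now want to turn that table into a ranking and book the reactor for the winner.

These densities arise from cells built at 30 °C and their immediate descendants. After n doublings, about 1/2^n of the original material remains per cell. This plausibly explains, without proving, why heat benefits can stay hidden for a day or two, making your ranking unreliable. Saturation caps n, so further doublings require dilution. Therefore, restart every lineage at OD600 0.1 every 24 hours at 40 °C for about seven passages, continuing until plotted densities level off. Rank strains by their mean 24-hour density over the last three stable passages, then book the reactor.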